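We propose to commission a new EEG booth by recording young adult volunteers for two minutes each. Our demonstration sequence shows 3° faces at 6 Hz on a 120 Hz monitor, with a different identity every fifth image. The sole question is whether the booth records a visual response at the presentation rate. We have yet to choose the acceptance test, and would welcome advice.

One might query whether the monitor can hold the rhythm, but 120 Hz gives exactly twenty frames per image.

These are small, short-lived stimuli, and responses that depend on telling such stimuli apart can fade, possibly for want of accessible detail. In an identity study, 3° would leave only about 15% of adults significant at all five standard fixation positions, and I would ask for at least 6.7°, where detection saturates.

Your identity response may well be weak, but it has no part in your decision. You need only the base response, which is almost always significant even at 3°.

Keep the sequence and use the conventional test. Take the amplitude spectrum over posterior electrodes, compare the 6 Hz bin with about twenty neighbouring bins, omitting the adjacent and two most extreme ones, and accept synchronization at z > 1.64.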